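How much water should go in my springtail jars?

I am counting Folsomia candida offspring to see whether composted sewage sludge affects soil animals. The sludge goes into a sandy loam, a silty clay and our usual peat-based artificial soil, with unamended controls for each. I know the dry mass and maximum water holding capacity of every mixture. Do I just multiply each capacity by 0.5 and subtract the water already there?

That gives equal percentages, but water availability depends on how hard the soil holds its water, its matric potential. Artificial soil is comfortably moist at 40–60% of capacity. A silty clay keeps so much in tiny pores that even 60% can mean roughly −1,600 hPa. Compost also changes retention, so moisture could vary with your treatment.

Give every jar the potential your artificial soil has at 55%, which should be near −40 hPa, or pF 1.6. Saturate three samples of each mixture, packed as in the jars, and drain them stepwise from about 1 to at least 320 hPa of suction on a suction table and pressure plate. Fit a retention curve and read the volumetric content θ at your target. Then calculate:

Water to add = dry mass × (θ × water density/dry bulk density − existing gravimetric content).

Don't be alarmed if the natural soils need 65–80% of capacity. Blend in the sludge first and water last, since stirring wet soil compacts it.

The figure is borrowed from earthworms in only a few soils, so confirm good springtail reproduction in control jars first.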